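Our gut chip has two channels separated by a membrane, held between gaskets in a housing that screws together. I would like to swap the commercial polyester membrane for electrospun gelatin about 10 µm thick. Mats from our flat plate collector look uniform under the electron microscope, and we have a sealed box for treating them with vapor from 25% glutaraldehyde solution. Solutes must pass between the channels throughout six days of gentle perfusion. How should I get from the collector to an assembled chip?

The step most likely to cost you permeability is the sealed box, where water evaporating alongside the glutaraldehyde can turn bare gelatin into a continuous sheet. Cutting the treatment short risks losing the membrane during perfusion.

Cover your plate with about 175 µm of electrospun polyvinylpyrrolidone (PVP), then spin the gelatin over it. Keep the pair desiccated, and treat them together for 90 minutes at room temperature in a fume hood. The PVP seems to act as a moisture sink, collapsing to a film while the gelatin fibers retain their shape and width.

That film carries the membrane into the chip. It is brittle, so lay it flat between the gaskets, gelatin toward the cell channel, and tighten evenly before introducing any liquid, including ethanol. Fill both channels with buffer and flush gently until the PVP has dissolved. Follow with 2 M glycine for four hours, two buffered saline washes, and medium.

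This geometry needs its own validation. Check for leaks once the backing is gone, and compare fiber images against gelatin treated alone in the same box.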